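Antibody purification is meant to supply clean protein for analysis. An antibody that recognises shape, however, can capture a subset with unusually complete sugar attachments, possibly because molecules lacking sugars fold poorly. The protein then looks better glycosylated than the population secreted.

Washing a lipid extract with hexane is meant to remove fat. It also removes some ceramides, especially as the methanol beneath gets wetter, while phospholipids stay reassuringly steady. Both procedures deliver good-looking material and conceal a selective loss.

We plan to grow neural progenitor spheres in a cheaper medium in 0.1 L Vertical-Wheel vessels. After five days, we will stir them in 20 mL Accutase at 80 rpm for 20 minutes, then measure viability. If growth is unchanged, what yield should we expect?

Here too, only material that comes through processing gets examined. Stirring may select sturdy cells as the antibody selects molecules, and the medium, like the solvent, may alter the share lost. Yield could fall with little change in viability.

Pluripotent aggregates harvested this way after a medium switch can lose 30–70% of their cells at over 80% viability. Equal digestion without stirring recovers far more, so shear is the probable cause. Whether neural spheres behave likewise needs measuring.

Before harvest, pellet 3 mL of well-mixed culture and digest it in 1 mL Accutase for 20 minutes at 37°C, flicking occasionally and triturating at the end. Use its count to estimate the vessel's contents, and compare the percentage harvested in the old and new media.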